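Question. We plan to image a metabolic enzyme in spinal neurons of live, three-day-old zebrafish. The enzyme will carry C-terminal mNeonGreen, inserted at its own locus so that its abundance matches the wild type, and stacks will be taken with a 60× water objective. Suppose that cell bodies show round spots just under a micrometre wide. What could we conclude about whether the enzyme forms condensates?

Model answer. The usual worry, that excess enzyme forces condensation, is answered by its wild-type abundance.

What remains is that a modified molecule is the only witness for the unmodified one. An added group can create or block contacts while the routine checks look normal. Phosphopeptides carrying mass tags, for example, can slip through enrichment tips that retain untagged ones, although the phosphate is untouched and the recovered sample looks pure.

Here the added group is an entire fluorescent protein, and the reassuring check is normal abundance. Should the tag draw molecules together, we would credit a dispersed enzyme with forming condensates.

There is a particular reason to suspect this tag. Although mNeonGreen is monomeric in vitro, by itself it forms largely immobile foci, probably aggregates, in some C. elegans neuronal cell bodies. Single-copy expression weakens them without abolishing them, whereas monomeric EYFP stays diffuse. Whether a zebrafish knock-in behaves likewise is unknown, so report the spots as possible tag aggregates. Moving the tag to the N-terminus would not exclude that. Express mNeonGreen alone at the same level, age and location, and remake the knock-in with EYFP carrying A206K. Native structures should be absent from the first, persist in the second, and agree with antibody staining.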